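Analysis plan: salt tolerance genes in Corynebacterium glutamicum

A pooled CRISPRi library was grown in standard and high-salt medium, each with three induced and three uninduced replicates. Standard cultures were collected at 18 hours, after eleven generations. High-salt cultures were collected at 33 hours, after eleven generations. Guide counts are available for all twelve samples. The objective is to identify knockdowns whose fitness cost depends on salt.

Screens that span different numbers of generations can produce false interactions, because fold changes need not scale linearly with growth. Here both arms completed eleven generations, so the difference in hours calls for no scaling or curve alignment.

We will remove poorly covered guides and fit the raw counts in DESeq2 with ~ medium * induction, treating induction as a two-level factor. Interactions will be tested with lfcThreshold=1 at adjusted P below 0.05. Guides at the count floor in both media will be reported as uninterpretable, and leading candidates will be grown individually.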